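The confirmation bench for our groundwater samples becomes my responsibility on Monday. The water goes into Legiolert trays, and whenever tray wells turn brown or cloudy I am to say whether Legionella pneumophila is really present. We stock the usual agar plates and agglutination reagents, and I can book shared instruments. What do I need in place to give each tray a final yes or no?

Most people would start with cysteine-free BCYE and latex, rejecting whatever grows on the plate and fails to agglutinate. That loses real positives in Legiolert-enriched Southern Nevada groundwater, where some wells containing L. pneumophila give weak growth without cysteine and no Oxoid latex reaction. Other regions and kits are untested, so I will treat the same failure as possible on my bench.

What I need most is a species test that relies on neither trait. Either mip qPCR or MALDI-MS largely recovers the missed positives, and using well fluid saves at least two days of colony isolation.

I will use qPCR. I pellet 1 mL from a large positive well at 13,000 × g for 2 minutes, resuspend in 200 µL molecular-grade water and heat at 95°C for 10 minutes. Then 1 µL goes into a 10 µL species-specific mip reaction.

Anything that grows without cysteine or fails latex stays presumptive in my log. I will say yes when mip amplifies, and no only after further positive wells also fail to confirm.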